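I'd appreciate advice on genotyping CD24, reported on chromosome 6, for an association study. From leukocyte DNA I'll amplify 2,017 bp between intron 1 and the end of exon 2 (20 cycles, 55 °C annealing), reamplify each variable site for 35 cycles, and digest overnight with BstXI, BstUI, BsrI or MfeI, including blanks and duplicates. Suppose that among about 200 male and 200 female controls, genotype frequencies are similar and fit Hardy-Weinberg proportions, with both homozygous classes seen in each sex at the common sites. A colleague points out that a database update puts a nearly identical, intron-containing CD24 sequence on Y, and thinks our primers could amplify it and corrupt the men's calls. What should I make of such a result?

I can see why your colleague is concerned. Anchoring a primer in intron 1 excludes processed pseudogenes, but it would not exclude a nearly identical copy that retains the intron. So I'd ask what your results would look like if that copy were amplifying.

Every man carrying it would have one Y template alongside two chromosome 6 templates. With similar amplification, it would supply roughly a third of the product, which should be readily visible after digestion. At each site it would contribute its own allele, making men homozygous for the other allele look heterozygous. One male homozygous class would largely disappear, male heterozygotes would be in excess, and allele frequencies would differ between the sexes. With about 200 of each sex, that would be conspicuous at the common sites. Instead, you see both homozygous classes in men, matching frequencies and Hardy-Weinberg proportions.

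Could the copy be hiding at a rarer site, where the homozygote test is weak? I doubt it, because all the nested reactions start from the same 2,017 bp product. A template effectively absent for the common sites should be absent for the others too. If it carried the rare allele, nearly every man would appear to be a carrier. Weak amplification, or a copy present in only a few men, isn't strictly excluded, but neither would corrupt male calls broadly.

I would take the result as good evidence that the assay reads autosomal CD24 and that no Y copy is materially affecting it. The database entry may be misplaced, or the sequence may not amplify with your primers, and your data need not settle which. I'd keep the men's calls, proceed with the association study, and report the sex-stratified genotype counts as the answer to your colleague.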